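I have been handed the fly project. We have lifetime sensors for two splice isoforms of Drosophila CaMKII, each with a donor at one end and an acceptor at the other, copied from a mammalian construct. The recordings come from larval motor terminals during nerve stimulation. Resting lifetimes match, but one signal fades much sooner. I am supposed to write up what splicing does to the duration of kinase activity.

My instinct is to trust the decay times because they are independent of signal scale. But what sets them? CaMKII stays on because adjacent subunits phosphorylate each other. If our tags keep one variant from forming holoenzymes, I would expect just this quick fade, plus weaker summation. Double tagging appears to disturb mammalian β while sparing α. That evidence comes from lysate, so I must test the fly proteins myself.

I need a singly tagged reference for each variant. I will express all four constructs separately in HEK293 cells for two days, sonicate, ultracentrifuge, and follow GFP fluorescence through a Superose 6 column. Extra peak area eluting after the reference would mean smaller species, and a denaturing gel will tell me whether they are cleavage products.

Native subunits might partly rescue assembly in larvae, so sizing alone cannot explain my traces. If a sensor fails, I will vary its linkers, size it again and repeat the recordings. If the gap closes with repair, I should blame the construct. For now, my draft will say that the sensors differ, possibly through assembly.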